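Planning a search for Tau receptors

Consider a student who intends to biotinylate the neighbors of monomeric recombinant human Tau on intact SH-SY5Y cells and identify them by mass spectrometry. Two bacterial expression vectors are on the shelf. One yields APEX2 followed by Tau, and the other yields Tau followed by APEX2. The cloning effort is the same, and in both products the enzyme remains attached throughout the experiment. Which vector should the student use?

The student should use the second, which places APEX2 at Tau's C-terminus. This fusion binds the cells efficiently, and binding increases with dose.

The customary rule of keeping a tag away from known binding regions points to the other vector, since the N-terminus is distant in sequence from the heparin-binding repeats. Here that rule misleads. N-terminal APEX2 can abolish cell binding, so a screen may find nothing although binding sites are present. Masking of a membrane-binding region, altered conformation and a defective preparation are all possible explanations, and none is established.

The purified fusion still needs testing, as it cannot be presumed identical to untagged Tau. Expose separate wells to fusion, untagged Tau and free APEX2 at matched concentrations near 200 nM for 30 minutes at 4 °C. After cold washing, blot the cell-associated protein together with inputs and untreated cells. Poor retention of the fusion relative to untagged Tau calls for an integrity check, then a moved or smaller tag. When retention resembles that of untagged Tau and exceeds that of free APEX2, begin the screen.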